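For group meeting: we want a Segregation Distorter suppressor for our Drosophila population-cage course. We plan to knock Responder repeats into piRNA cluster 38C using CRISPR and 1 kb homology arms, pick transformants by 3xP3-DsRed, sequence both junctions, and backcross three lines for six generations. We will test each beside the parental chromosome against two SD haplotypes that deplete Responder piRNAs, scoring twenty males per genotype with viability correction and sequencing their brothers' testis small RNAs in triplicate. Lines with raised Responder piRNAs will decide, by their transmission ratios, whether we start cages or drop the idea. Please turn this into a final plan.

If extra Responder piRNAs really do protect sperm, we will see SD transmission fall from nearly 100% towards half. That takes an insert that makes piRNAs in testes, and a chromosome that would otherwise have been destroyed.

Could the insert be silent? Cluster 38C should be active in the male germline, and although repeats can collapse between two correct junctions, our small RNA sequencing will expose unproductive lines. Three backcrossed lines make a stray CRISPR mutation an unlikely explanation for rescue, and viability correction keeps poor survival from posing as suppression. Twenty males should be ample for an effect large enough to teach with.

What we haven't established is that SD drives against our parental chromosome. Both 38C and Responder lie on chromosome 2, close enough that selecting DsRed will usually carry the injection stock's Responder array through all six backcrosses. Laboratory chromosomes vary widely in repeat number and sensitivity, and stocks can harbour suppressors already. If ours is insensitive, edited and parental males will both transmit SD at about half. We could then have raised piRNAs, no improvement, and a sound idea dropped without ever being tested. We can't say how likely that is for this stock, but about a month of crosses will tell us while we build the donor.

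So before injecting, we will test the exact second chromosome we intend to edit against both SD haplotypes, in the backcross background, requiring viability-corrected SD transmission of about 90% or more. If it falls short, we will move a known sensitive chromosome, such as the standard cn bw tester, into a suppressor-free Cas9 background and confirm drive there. With drive established, would a negative result condemn the repeats, or only the construct that carries them? Every line also has the same 3xP3-DsRed promoter inside the cluster, so agreement among three lines cannot separate those explanations. Argument takes us no further than that suspicion. What had to be found out in flies is that this marker can mask suppression even when sequencing shows raised piRNAs, with the effect emerging after excision. Why it happens is unsettled, and the evidence is too limited to say how often, but more males or more reads would not expose it.

We will build the donor with a loxP-flanked marker and select and backcross as planned. Then we will excise DsRed with Cre, remove the Cre source, and check by PCR that the repeats are retained. Marker-free lines will be scored and sequenced beside their marked versions and the parent in one background. Clear suppression in marker-free males starts the cages. Unchanged drive despite raised piRNAs rules out only this dose against these haplotypes.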